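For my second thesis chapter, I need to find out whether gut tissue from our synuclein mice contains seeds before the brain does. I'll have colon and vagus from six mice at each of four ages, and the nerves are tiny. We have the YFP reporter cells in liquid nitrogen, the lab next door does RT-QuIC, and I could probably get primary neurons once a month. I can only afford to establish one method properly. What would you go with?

I would go with RT-QuIC. It needs very little tissue, is the likeliest to detect scarce early seeds, and you have expertise next door. The YFP cells could miss low levels, and monthly neuron preparations would be too slow.

1. Pilot it on late-stage brain and age-matched control tissues, ideally including synuclein knockout. Check that your neighbours' substrate amplifies your model's seeds, then reserve one batch.
2. Spike positive brain into negative colon and nerve to check for inhibition, which dilution usually relieves.
3. Homogenise rinsed colon at 10% weight per volume and each nerve in about 30 to 50 microlitres of PBS. Start with 2 microlitres per reaction at tissue dilutions of 1 in 1,000 and 1 in 10,000.
4. Run blinded quadruplicates with a predefined positivity rule, and titrate the positives to endpoint.

Collect brain from the same mice, especially the medulla containing the dorsal motor nucleus of the vagus, since your claim depends on it being negative. Use clean instruments for each tissue to prevent carryover. If the mice were injected with fibrils, include an early post-injection control for leftover inoculum.

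Earlier detection in gut won't by itself prove spread to the brain, particularly if the gut expresses a transgene. Save spare aliquots so that a collaborator can confirm key positives in cells. Have them test their line on your late-stage brain first, since even a sequence-matched reporter can miss some synuclein strains, possibly those too slow to keep up with cell division.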